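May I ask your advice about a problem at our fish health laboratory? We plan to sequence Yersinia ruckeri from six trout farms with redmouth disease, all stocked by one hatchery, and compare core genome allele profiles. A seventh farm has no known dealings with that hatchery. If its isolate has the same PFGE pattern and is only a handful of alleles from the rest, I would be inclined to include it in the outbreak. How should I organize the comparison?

A bacterial isolate can be very close to an outbreak in allele count and still lie outside its clade. In Listeria monocytogenes ST5, an unlinked PFGE match can be closer to members than some are to each other, and cutoffs, core genome UPGMA and minimum spanning trees can all make it seem to belong. Whether Yersinia ruckeri behaves that way is unsettled, so assume that it could and base your answer on branching.

Begin with the panel. Alongside the farm isolates, sequence unrelated PFGE matches, an outgroup of the same sequence type and plenty of hatchery isolates. About fifty is a reasonable start.

The central step is a neighbor-joining tree, which does without UPGMA's assumption of equal evolutionary rates. Use assembly-based or combined summary allele calls and ignore missing loci pairwise. Avoid depending on assembly-free calls, which can undermine neighbor joining as well. Root on the outgroup and locate the seventh farm relative to the outbreak clade.

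Draw a UPGMA tree from the same calls too, and compare that farm's distances with those among the linked isolates. A wide gap and matching trees would make the algorithm unlikely to matter. At a handful of alleles, be ready for overlap or disagreement, either of which means waiting for whole-genome and contact evidence.

Confirm with a whole-genome MLST or SNP phylogeny. For the latter, align reads to a closed genome from the outbreak, mask regions where any one genome has three or more variants within 1,000 bp, and run maximum likelihood with bootstrapping. List the variants distinguishing the seventh farm's isolate from each clade member, and look at the reads behind any conflict.

Meanwhile, collect egg, fish and transport records, because a separate branch does not exclude a common supplier further up. List the seventh farm as unassigned for now, and include it only if the whole-genome tree places it inside and the records support a plausible route.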